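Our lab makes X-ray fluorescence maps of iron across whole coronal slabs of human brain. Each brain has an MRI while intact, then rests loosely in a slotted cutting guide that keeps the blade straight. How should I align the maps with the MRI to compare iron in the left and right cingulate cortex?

Your guide constrains the blade but leaves the hemispheres loose. They can apparently shift lengthwise as the fissure widens or shuts, creating a depth jump that one smooth surface misses. Align each map twice, using a 3D mask of each hemisphere. End both runs by optimizing sparse control points in-plane and through-plane simultaneously, with room for about 7 mm in depth. Combine them as T = wT_left + (1 − w)T_right, fading w from one to zero across the midline. The evidence is visual and comes from photographs, so confirm with independent cingulate landmarks.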